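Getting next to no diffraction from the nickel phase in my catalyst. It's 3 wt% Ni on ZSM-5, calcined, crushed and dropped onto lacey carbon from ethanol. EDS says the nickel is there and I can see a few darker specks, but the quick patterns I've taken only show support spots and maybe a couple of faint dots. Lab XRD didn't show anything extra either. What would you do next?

I'd locate the specks with HAADF-STEM and EDS, then take nanobeam patterns or lattice images from those that are nickel-rich. There are three likely explanations, in this order:

- The nickel is in NiO particles only a few nanometres across, too weak for lab XRD or quick SAED against the zeolite. Use a 2 to 5 nm probe on 20 or so specks at thin edges, looking for 2.41, 2.09 and 1.48 Å.
- Much of it is exchanged ions or tiny clusters, which give no useful pattern. Nickel signal spread across speck-free areas points to this. Follow up with diffuse reflectance UV-visible spectroscopy and hydrogen TPR, or Ni K-edge XAS if available.
- It is a poorly crystalline nickel silicate, particularly if made by deposition-precipitation. Look for wispy, nickel-rich sheets.

The zeolite's beam sensitivity can help you here. Image a fresh area at low dose, let the beam amorphise the support, then record SAED for 10 to 30 seconds in summed frames. Radially average it and compare with nickel-free ZSM-5 treated the same way. Check the image afterwards, because irradiation can itself create particles.

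If that shows nothing, reduce a little powder in 5% hydrogen in argon at about 500 °C for an hour. Metallic nickel (2.03 and 1.76 Å) is often easier to find, though you are then characterising the reduced catalyst.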